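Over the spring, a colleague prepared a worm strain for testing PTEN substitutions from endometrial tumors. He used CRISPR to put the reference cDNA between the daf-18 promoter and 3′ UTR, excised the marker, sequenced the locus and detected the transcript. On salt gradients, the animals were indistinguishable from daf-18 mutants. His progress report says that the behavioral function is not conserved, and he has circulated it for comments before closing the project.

Remake the reference strain with this complete layout: daf-18 promoter, GFP::T2A, in-frame PTEN ending in a stop codon, unc-54 3′ UTR, and a loxP-flanked cassette for neomycin resistance and pharyngeal GFP. Human PTEN can restore salt behavior from a single copy in that context. In the context he chose, it can be intact and transcribed while giving no rescue, so the report's conclusion does not follow.

Too little protein is a reasonable guess at the cause, though it has not been demonstrated. The UTR's effect has not been disentangled from those of GFP::T2A and the cassette, and codon optimization and added introns are untested remedies. He should adopt every element and avoid generalizing beyond this gene.

For the edit, he should start from wild type, cut immediately after the start codon, and use homology arms of around 500 bp bordering the worm reading frame. This time the cassette should remain, since expression begins on integration and the marker is useful in crosses. He also needs a null made with that guide and those arms but lacking PTEN.

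Next, he should test both strains and wild type together on one day. Gradients develop overnight from a 50 mM NaCl plug, and each plate receives 100–200 adults for 40 minutes. The score is (A−B)/(A+B), where A and B are the salt-zone and control-zone counts. Treating plates as replicates, he should require an improvement over the null much larger than their spread. Full recovery is unnecessary.

If that fails, he should overexpress the cDNA in the relevant tissue from an extrachromosomal array. Rescue by the array would implicate the knock-in's expression design.

Tumor substitutions come last, in exactly the successful layout, and are judged against the reference. G129E should be included and should look null. Editing conserved worm residues is the fallback for a protein incompatible with worm partners, and any study of native UTR regulation needs a different construct.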